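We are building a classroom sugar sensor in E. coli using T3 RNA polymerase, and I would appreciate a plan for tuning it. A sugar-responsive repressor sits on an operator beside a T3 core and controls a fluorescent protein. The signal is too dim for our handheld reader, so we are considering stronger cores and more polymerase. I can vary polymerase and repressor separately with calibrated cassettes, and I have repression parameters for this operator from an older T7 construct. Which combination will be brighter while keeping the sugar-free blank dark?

A quick calculation with a fixed blank would promise contrast that the brighter sensors cannot deliver. T7-family promoters, which include T3, keep a leak at saturating repressor that grows with x = T/K_A, polymerase level divided by the core's activation constant. Once activation saturates, further drive mostly brightens the blank.

Describe the output as G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is active repressor. Refit your old parameters, because the polymerase type has changed.

First measure each construct without polymerase, and add any host-driven signal to its background β. Titrate T3 polymerase without repressor to fit α, K_A and m, then obtain other cores' K_A values at subsaturating polymerase. Next, without sugar and at fairly strong drive, increase repressor until output flattens although repressor is still rising. Fit K_R and n from the descent, and calculate δ = (floor − β)/x.

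The darkest possible blank for each candidate is β + δx. Choose the lowest drive that your reader detects comfortably with sugar present. Verify blanks with a contrasting core and especially a second polymerase level, where the evidence for transfer is thinner.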